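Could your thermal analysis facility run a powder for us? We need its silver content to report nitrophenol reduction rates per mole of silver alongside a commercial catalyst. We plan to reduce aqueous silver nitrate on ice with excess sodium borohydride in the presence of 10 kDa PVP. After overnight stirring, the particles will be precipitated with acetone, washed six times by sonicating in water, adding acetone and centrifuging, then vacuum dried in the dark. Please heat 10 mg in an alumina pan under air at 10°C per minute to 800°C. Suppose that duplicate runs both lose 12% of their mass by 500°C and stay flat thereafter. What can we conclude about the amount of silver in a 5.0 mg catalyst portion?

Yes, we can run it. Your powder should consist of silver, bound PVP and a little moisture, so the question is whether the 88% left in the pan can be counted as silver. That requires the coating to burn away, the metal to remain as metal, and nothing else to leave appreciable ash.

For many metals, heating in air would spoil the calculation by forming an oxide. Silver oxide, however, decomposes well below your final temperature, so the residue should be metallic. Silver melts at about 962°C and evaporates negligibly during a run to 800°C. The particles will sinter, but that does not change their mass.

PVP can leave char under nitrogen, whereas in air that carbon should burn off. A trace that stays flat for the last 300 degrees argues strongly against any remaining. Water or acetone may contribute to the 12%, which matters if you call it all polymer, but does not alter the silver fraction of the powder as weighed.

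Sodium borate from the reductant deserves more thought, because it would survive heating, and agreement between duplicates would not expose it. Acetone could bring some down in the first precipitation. It could do so in every later round too, since the particles are never spun out of water alone. Sonication would dissolve the salt, and the next addition of acetone could drive it back out before any liquid is discarded.

Is there enough boron for this to matter? With borohydride in excess, you start with more than one boron atom per silver atom. As anhydrous sodium tetraborate, each mole of boron leaves about 50 g of residue, against 108 g for a mole of silver. Retaining even part of it could therefore shift the answer appreciably. How much actually stays depends on solvent proportions and precipitation speed, and I cannot get that from your description or from a flat trace.

The result would establish 4.4 mg of involatile material per 5.0 mg portion, making about 41 micromoles an upper limit for silver. Have a weighed portion digested in nitric acid and assayed for silver by atomic absorption or plasma emission, and use that figure in the comparison with the commercial catalyst. I am sure of the limit, but would not report 88% as the silver content on thermogravimetry alone.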